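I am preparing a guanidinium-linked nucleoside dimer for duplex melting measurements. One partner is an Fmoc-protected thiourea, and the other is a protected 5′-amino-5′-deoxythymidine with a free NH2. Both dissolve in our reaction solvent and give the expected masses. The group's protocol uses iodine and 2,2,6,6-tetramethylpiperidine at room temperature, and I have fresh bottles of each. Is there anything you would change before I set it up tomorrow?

Run the protocol as written. Tetramethylpiperidine causes trouble when the nucleophile is a secondary amine, such as a morpholino NH. It then competes for the carbodiimide and should give way to excess N-ethylmorpholine. Your 5′-NH2 is a primary amine, which is just what the iodine and tetramethylpiperidine procedure works for, so you have no reason to change the base. Follow the reaction as you normally would, confirm a neutral mass equal to thiourea plus amine minus 33.99 Da, and purify the dimer.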